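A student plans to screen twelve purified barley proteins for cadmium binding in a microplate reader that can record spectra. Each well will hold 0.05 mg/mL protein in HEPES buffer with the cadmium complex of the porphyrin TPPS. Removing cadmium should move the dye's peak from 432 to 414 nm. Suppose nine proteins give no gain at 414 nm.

**Can those nine be scored as non-binders?**

They cannot yet. Protein samples can shift this reagent's absorption maximum, which may conceal released dye in a well just as in a cuvette. The evidence is thin, so she should look for the shift herself.

**How should she repeat the plate?**

She should include 0.1% SDS, which can suppress the shift better than smaller amounts, with final concentrations of 2 µM TPPS, 6 µM cadmium sulfate and 50 mM HEPES–NaOH, pH 8.0. She then scans 400–450 nm for a gain at 414 nm over water and 0.1 mg/mL lysozyme wells. This recipe gives signals with oyster material and is a starting point for barley.

**Which readings can she trust?**

For each protein, she scans cadmium-free dye with and without protein, each with and without SDS. In SDS, the 414 nm peak must keep its position and height, the Cd–TPPS blank must stay at 432 nm, and a known binder must read positive. Any failure means switching to ultrafiltration with ICP-MS. Since SDS may unfold proteins, she should also confirm important results that way, without dye or detergent.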